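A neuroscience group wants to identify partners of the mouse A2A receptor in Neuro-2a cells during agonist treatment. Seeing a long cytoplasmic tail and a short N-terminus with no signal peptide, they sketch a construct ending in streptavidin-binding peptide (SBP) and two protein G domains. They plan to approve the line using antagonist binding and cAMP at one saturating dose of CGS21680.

**Which part of the design most needs changing?**

The cassette should move to the front, in the order protein G domains, TEV site, SBP and receptor. Human A2A signals normally with that arrangement, whereas the cassette on its tail makes agonist roughly twentyfold less potent. The lengths of the two ends are therefore a poor guide.

**Why could both planned checks pass a faulty receptor?**

Antagonist binding does not require coupling to Gs, and a saturating dose can produce a full response despite reduced potency. Abundant spare receptors can hide the problem further.

**How can they establish that the mouse construct works?**

The evidence is limited to human receptor in HEK293 cells, so they must confirm it in their own system. They should measure Kd and Bmax in about three stable clones, select untagged controls with similar expression and collect complete cAMP concentration-response curves. The construct passes if the tagged-to-untagged EC50 ratio is about one, given clonal variation, and the maximum is comparable. Including their original design would show whether placement matters in mouse too.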